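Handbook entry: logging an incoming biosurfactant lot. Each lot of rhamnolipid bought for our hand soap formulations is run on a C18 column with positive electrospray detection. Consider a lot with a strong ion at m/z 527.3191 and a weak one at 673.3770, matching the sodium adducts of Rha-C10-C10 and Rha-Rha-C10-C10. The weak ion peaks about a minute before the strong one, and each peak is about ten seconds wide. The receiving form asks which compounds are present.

The heavier ion has its own earlier peak, as a genuine di-rhamnolipid normally does on C18.

1. Overlay the two extracted ion chromatograms to document the separation. Electrospray can apparently add rhamnose to a mono-rhamnolipid, so a weak heavier ion sharing its apex and shape would be a suspected artifact.
2. Accept these peaks as two compounds, because a reaction after the column cannot create a separate retention time.
3. Log both congeners as usual, marking them putative unless standards or NMR confirm their identities.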